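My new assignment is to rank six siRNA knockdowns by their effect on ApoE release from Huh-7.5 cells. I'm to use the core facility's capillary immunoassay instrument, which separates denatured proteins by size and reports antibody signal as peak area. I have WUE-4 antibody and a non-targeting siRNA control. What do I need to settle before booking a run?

The obvious move is dividing each peak area by the control's. But on denaturing blots, sialic acid lowers WUE-4's signal from Huh-7.5 ApoE, and a knockdown could change sialylation, leaving a bias the control can't cancel. Capillaries may behave differently, so I'll check.

I'll give replicate aliquots of every concentrated medium, control included, neuraminidase or buffer alone for an hour at 37°C, confirm that slow peaks collapse, and total the ApoE peaks. If digestion moves the knockdown-to-control ratios beyond replicate scatter, the comparison is affected and I'll rank the digested samples.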